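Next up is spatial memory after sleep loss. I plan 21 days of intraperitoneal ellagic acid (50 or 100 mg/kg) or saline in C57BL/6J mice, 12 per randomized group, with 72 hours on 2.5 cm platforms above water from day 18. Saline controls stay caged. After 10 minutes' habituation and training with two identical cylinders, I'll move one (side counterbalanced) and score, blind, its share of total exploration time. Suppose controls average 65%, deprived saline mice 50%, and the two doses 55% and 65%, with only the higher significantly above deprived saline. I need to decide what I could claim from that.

I could claim that 100 mg/kg ellagic acid, started before deprivation, protected object-location memory against the platform procedure. Controls prefer the moved cylinder, deprived saline mice perform at the 50% chance level, and the higher dose gives a preference similar to that of controls. The 55% at 50 mg/kg fits a graded effect but doesn't establish a benefit at that dose.

Could altered activity produce this pattern? The score is a share of each mouse's own exploration, so moving more or less changes time at both cylinders together. A mouse exploring for 20 seconds and one exploring for 40 can both score 65%. With identical objects, counterbalanced sides and blind scoring, extra movement has no reason to favour the displaced one. Activity would matter if mice barely investigated the objects, which would be obvious in the exploration totals I already collect. I'll report those alongside each group's comparison with chance.

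Since the platforms impose stress as well as sleep loss, I'll describe the result as prevention of the spatial memory deficit caused by 72 hours of platform sleep deprivation.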